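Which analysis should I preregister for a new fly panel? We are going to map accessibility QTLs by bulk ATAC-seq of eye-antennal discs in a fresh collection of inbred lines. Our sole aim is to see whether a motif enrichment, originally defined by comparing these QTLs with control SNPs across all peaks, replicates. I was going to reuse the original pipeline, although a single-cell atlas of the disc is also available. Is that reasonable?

Yes. The claim you want to replicate concerns all peaks together, so an all-peak test is the one that addresses it.

Pooling costs you something when you are searching for candidate regulators. In eye-antennal discs, additional motifs appear when you use an atlas to define each cell population's regions and compare QTLs with controls from the same regions. But you have already specified the enrichment of interest. New motifs in a photoreceptor set would neither confirm it nor rescue a failed replication, and changing the regions and controls would make the two panels harder to compare.

Keep the original motif models, score-change cutoff, QTL threshold and rules for choosing controls. Apply those rules to the new lines, count the QTLs and controls that do and do not change the motif, and run the same statistical test. State beforehand what will count as replication, and report the odds ratio with its confidence interval so readers can compare direction and size. Preregister the pooled pipeline as it stands.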